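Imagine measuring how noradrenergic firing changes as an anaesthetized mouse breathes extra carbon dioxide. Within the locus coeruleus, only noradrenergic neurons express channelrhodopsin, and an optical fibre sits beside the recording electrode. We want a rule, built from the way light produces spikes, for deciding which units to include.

A photocurrent I depolarizes a membrane of resistance R and time constant τ by IR(1 − exp(−t/τ)). Reaching a threshold ΔV away takes t = −τ ln(1 − ΔV/(IR)), provided IR exceeds ΔV. Weaker currents therefore need longer light.

Brief flashes miss slow opsin-expressing neurons in rat locus coeruleus, probably for this reason. Treat long-pulse tagging as untested in mice: give 1 s pulses and list excited units as candidates. Because labs' results differ, check in slices that only labelled cells are excited. If so, analyse the candidates' carbon dioxide responses as a second group beside the flash-locked units.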